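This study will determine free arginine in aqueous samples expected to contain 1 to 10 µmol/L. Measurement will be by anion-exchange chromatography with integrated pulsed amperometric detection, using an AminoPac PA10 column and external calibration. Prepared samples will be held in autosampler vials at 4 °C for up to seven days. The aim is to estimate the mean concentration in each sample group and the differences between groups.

All samples, standards and blanks will be held in polypropylene vials. Unwashed glass adds a peak that overlaps arginine, worth roughly 0.6 µmol/L in a freshly filled 1.5 mL vial and about 2.4 µmol/L after a refrigerated week. Subtracting a fresh blank would leave most of that in stored samples, and unequal waiting times could create group differences. Polypropylene gives only a slight, stable negative signal.

Because the effect is known for one supplier's glass and may differ with other stock, pure water will be injected from both vial types before sampling, fresh and after seven days at 4 °C, alongside a 1 µmol/L standard.

Our glass will be an acceptable substitute if no peak appears at arginine's position. If it gives a peak that matters at 1 µmol/L and must still be used, it will be soaked in detergent for 12 hours, rinsed thoroughly with pure water and dried at 80 °C. Washing clears fresh blanks but is unproven over storage, so both blanks will be repeated. Glass that fails either will be excluded.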